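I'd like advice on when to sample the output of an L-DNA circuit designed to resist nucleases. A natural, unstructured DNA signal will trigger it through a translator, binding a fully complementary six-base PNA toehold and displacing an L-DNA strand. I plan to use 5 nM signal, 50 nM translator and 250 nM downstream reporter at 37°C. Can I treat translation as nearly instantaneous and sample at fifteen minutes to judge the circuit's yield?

The translator could dominate your waiting time, making a good circuit appear to have a poor yield.

Start by extending its toehold to ten bases. Unlike room-temperature all-DNA reactions, which plateau near six, PNA–DNA displacement at 37°C speeds up through ten in the unstructured sequence family that these guidelines describe. Even with D-DNA displaced, it only approaches 10⁵ M⁻¹s⁻¹, probably reflecting both strong PNA–DNA pairing and the temperature.

Your L-DNA adds a further delay. Natural inputs displace it more slowly, over tenfold with six bases, partly because toehold binding is weaker.

The time to 90% translation is 2.3/(kC), where k is the rate constant and C is the 50 nM translator, not the reporter. A ten-base D-DNA version would take roughly 8 to 26 minutes, so allow longer for yours.

In your working buffer, run the L-DNA translator with natural inputs pairing over six, eight and ten bases, plus a no-input control. Follow each to its plateau, even if that takes hours. Keep ten unless a shorter toehold equals it, then connect the full circuit and sample after its measured 90% time.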